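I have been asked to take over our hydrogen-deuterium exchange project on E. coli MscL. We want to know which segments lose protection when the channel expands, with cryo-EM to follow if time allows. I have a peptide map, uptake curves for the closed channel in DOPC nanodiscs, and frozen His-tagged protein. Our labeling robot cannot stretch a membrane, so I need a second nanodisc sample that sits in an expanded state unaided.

My first thought is DMPC near its melting point, since a thin membrane should suit a channel that flattens. But that is liposome reasoning. In discs, DMPC leaves MscL closed, and I would be subtracting one closed sample from another, whatever instrument I used.

The lipid to try is long, saturated DSPC, assembled far below its 55 °C transition. It may load sparsely, leaving too few lipids stretched over the area fixed by the scaffold. That explanation is unproven, and the evidence covers only this channel, so I will verify my preparation.

1. I will dissolve DSPC in buffer with 20 mM cholate and 0.05% DDM, and make fresh DOPC controls alongside.
2. I will combine channel, untagged MSP1D1 and lipid at a 1:1:80 molar ratio, checking that several lipid rings fit around the protein.
3. After 40 minutes at room temperature, I will add adsorbent beads overnight at 4 °C, then recover loaded discs on nickel resin. I will resist improving yield with heat or extra lipid, which might weaken the effect, although that is untested.
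4. I will run DEER on parallel discs, spin-labeled at a functionally tolerant site on a moving helix. A pentamer gives two distances per state, and reduced pump efficiency limits multispin artifacts.
5. With the measured distribution P and simulated closed distribution Q each summing to one, I will calculate overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, where F is cumulative and Δr is bin width. I want reproducibly less overlap and more distance than DOPC gives.
6. Only then will I run the exchange, expecting greater uptake around the pore entrance.

Any later imaging will need plenty of particles and initial classification without symmetry. My report will say expanded, since these measurements cannot establish full opening.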